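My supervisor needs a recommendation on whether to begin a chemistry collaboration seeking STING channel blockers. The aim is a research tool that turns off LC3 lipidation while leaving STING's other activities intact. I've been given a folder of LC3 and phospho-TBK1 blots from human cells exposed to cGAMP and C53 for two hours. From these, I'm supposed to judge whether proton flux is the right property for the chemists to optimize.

The standard argument takes lost LC3-II with retained phospho-TBK1 after co-treatment as proof of channel dependence, but it overlooks where STING ends up. C53 present from the outset can park it in pre-Golgi puncta, where it activates TBK1 but never reaches the main lipidation compartment. We could spend months optimizing flux inhibition on the strength of a trafficking effect.

Before recommending anything, I'll map STING against Golgin97 at half-hour intervals through two hours of cGAMP stimulation. Then I'll repeat the blots, withholding C53 until the Golgi's share of total STING tops out and LC3 puncta have yet to develop. Lysis stays at two hours, with each compound separately and the old schedule as controls.

I need confocal evidence that STING visits and clears the Golgi, plus lyso-pHluorin evidence that deacidification is blocked. Since groups differ on whether trapping occurs, I'll image the old schedule as well.

If lipidation still vanishes with transport intact, I'll recommend proceeding, with the caveat that this rests on one drug. If it persists, I'll rule out late dosing before advising against the project.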